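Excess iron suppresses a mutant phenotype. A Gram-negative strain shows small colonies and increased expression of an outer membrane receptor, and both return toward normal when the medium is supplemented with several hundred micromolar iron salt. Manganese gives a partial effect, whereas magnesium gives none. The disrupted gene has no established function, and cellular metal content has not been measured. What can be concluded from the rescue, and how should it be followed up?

The rescue is compatible with iron limitation, but does not establish it or show that the gene encodes an iron transporter. That much iron can enter by low-affinity routes and bypass defects in uptake, siderophore production or envelope integrity. It also represses the receptor and siderophore synthesis through Fur, so it could relieve stress from retained siderophore. Manganese may substitute in some enzymes, bind Fur or relieve oxidative stress, while magnesium's failure argues against a general divalent cation effect.

First complement the mutation to exclude polarity and secondary mutations. Then titrate iron from about 1 to 300 µM at constant pH, test sensitivity to dipyridyl, and measure iron and manganese by ICP-MS in EDTA-washed cells. Check several Fur targets from different operons, since iron shortage should raise them together.

Low iron would justify uptake and siderophore assays. Normal or high iron would point toward faulty utilization, sensing or envelope stress. If only the receptor rises, suspect another regulator. Cpx induces hutA in Vibrio cholerae efflux mutants, but your species may differ, so test deletions of cpxR and siderophore synthesis.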